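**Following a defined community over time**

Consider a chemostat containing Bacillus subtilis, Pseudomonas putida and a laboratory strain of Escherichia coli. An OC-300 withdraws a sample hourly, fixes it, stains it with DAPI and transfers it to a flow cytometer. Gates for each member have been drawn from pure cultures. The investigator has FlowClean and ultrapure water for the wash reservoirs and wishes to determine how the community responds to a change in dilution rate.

Wash between samples with 1% FlowClean in ultrapure water, followed by two water rinses. The concentration is the most important choice. At 10% or full strength, the cleaner can distort fingerprints, so that cells shift between gates without any real change in the community. Traces of its protease and detergent probably remain in the fluidics and act during the next incubation. Full strength brings no compensating benefit, as it removes cells little better than water. Water alone probably leaves adherent cells, which the dilute wash reduces considerably for some species and barely at all for others.

1. Combine 5 mL of FlowClean with 495 mL of ultrapure water.
2. Start the system three to four hours ahead, because early counts may be unsteady.
3. After every measurement, wash the syringe and all sample-contacting ports, chambers and tubing, including the transfer line to the cytometer. Rinse that route twice with ultrapure water.
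4. For each species, alternate culture at working density with ultrapure water through the complete staining program, for about ten pairs.
5. Compute percent carryover as 100 × cell concentration in the blank / cell concentration in the preceding sample.
6. Compare DAPI versus forward-scatter patterns with those obtained by hand and with water-only washing. Low blanks alone do not establish that cells are intact.
7. Adopt the weakest solution that brings carryover close to its minimum and keeps patterns within replicate variation.

Judge stability with a pre-fixed reference, as live cells change in buffer. Prolonged stirring may still disperse fixed aggregates, giving higher counts and lower forward scatter.

Carryover of about 1–4% is normal, and 0.1% should not be expected. A member detected at only a few percent of its previous concentration may therefore already be absent.

Experience with this wash is confined to one setup and a few species, with distortion established for just one Gram-positive organism. Lower concentrations and further rinses are unexplored. Repeat the checks for other cleaners, stains or sticky reactor samples, and keep up the cytometer's regular maintenance cleaning.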